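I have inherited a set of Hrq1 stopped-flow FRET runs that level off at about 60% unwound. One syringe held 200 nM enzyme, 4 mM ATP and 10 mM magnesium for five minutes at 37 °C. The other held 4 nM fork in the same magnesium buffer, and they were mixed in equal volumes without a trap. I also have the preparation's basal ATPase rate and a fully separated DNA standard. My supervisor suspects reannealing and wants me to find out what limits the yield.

The enzyme spent its five minutes with ATP and magnesium, and DNA started the reaction. Hrq1 can lose about half its apparent yield when it is equilibrated with DNA and only then given ATP, but that never happened here. Changing the order is therefore no remedy, and my supervisor's suggestion is a sensible place to begin. I will do the ordinary checks.

1. I will confirm the scale using intact fork and the separated standard in reaction buffer. Then I will fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded second phase, and take A1 + A2 as my reference yield.

2. To test reannealing, I will mix the two separate strands at 2 nM each, at 37 °C, and watch FRET return. Substantial pairing within the duration of a run would make it a credible limit.

3. I will titrate an unlabeled capture strand into the unwinding reaction. A higher plateau would support reannealing. A lower or unchanged one would be ambiguous, because that strand can also tie up the helicase.

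4. To test inactivation, I will add fresh enzyme at the plateau of a matching cuvette reaction, alongside a buffer addition. Extra enzyme can also shift a balance with reannealing, so I will separately assay protein kept warm for the length of a run.

5. I will estimate the ATP spent before mixing as basal kcat, in inverse seconds, × 0.2 µM × 300 s, and compare it with the 4,000 µM in the syringe. A regenerating system will test for depletion during the run. Simply adding more ATP could inhibit unwinding.

I will report the 60% as a multiple-turnover yield for this fork after ATP preincubation, together with whichever limitation the controls support.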